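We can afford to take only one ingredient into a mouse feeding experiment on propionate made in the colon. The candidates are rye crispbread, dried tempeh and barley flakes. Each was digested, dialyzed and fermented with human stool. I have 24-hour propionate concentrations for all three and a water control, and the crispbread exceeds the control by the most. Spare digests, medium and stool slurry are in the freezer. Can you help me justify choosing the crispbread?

All your readings come from the end of fermentation, so the crispbread's lead could be propionate that arrived with the digest. Dialysis does not guarantee its removal.

Before committing any mice, assay the frozen materials. Multiply the propionate concentration of each digest by its volume fraction in the culture, and add the medium and slurry contributions. Do likewise for the control. Subtract these estimated starting values from the corresponding endpoints, then subtract the control's change from each food's change. Choose using that ranking, and state that the baselines were reconstructed.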